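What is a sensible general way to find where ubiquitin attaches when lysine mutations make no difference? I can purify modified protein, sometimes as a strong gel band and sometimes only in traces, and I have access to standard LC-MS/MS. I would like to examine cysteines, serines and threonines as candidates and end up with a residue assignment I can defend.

Start with ordinary in-gel trypsin digestion of your strongest band. People often assume that these linkages, especially thioesters, will all hydrolyse, but a surviving fraction is enough. Abundant cysteine and serine conjugates can be identified even after boiling. Do leave out two default reagents: DTT destroys thioesters, and iodoacetamide creates false diglycine masses.

The supporting evidence is slim and recovery is unknown, so check your own handling. Incubate wild-type E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP (pH 7.5, 37 °C, 30 minutes), then treat them like your unknown.

Allow diglycine on lysine, cysteine, serine and threonine. For peptide mass M, target m/z = (M + 114.0429 + 1.00728z)/z, including charges three and four. Demand accurate precursors, localising fragments and blank no-ATP controls.

For trace samples, denature in SDS without heating, because both boiling and overnight incubation at pH 8 can release ester-linked ubiquitin. A missing site may be labile even when the standards succeed. Consider Arg-C Ultra plus Lys-C at pH 5 for 3 hours at 37 °C, validating it on those standards.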